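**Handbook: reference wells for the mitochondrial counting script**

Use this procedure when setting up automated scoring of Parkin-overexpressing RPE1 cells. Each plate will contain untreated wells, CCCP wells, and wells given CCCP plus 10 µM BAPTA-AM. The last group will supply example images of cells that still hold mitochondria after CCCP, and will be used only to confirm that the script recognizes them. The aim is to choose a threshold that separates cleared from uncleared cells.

1. **Confirm the role of the BAPTA-AM wells.** At 10 µM, this compound markedly reduces general autophagic flux in these cells. That confounds experiments asking whether mitophagy specifically needs Ca²⁺, which call for 5 µM and evidence obtained without BAPTA. Here the wells only have to retain mitochondria, and the reason they do so is irrelevant.
2. **Keep the concentration at 10 µM.** It blocks clearance strongly. A lower dose would inhibit less and make a poorer reference.
3. **Treat for 3 h, then give fresh medium for 21 h.** This allows time for the CCCP-only cells to clear their mitochondria.
4. **Stain and image all wells identically.** Differences in exposure would shift the apparent boundary between classes.
5. **Set the threshold and check it by eye on separate fields.** Individual cells vary, so treatment alone does not tell you which class a cell belongs to.
6. **Label the wells as a positive control for retention.** This makes no claim about Ca²⁺ or specificity, so proceed at 10 µM without adding flux measurements.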